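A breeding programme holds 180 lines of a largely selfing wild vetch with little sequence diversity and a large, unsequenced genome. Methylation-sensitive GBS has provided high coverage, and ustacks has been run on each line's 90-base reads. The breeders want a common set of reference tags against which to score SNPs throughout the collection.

Consider a locus detected in k lines. Whatever its original coverage, the first clustering leaves about k consensus sequences. In a pool of those sequences, depth thus approximates the number of lines carrying the locus, and merging becomes an ordinary stacking problem. The customary cstacks merge can quietly mislay most shared loci at high coverage, for reasons that remain unproven.

Accordingly, give each consensus a unique, line-labelled name, assign fixed high FASTQ qualities, and put the pool through ustacks. A sequence occurring once is a legitimate allele, which dictates `-m 1`. Similar inbreds suggest `-M 1`. Because a line may contribute twice, count k as distinct lines, and require k/180 ≥ 0.5.

Now suppose two alleles survive as separate tags. Reads match their own version perfectly, and the SNP disappears. Hence, compare all survivors with blastn and choose one representative wherever identity reaches 98%. Only then use Bowtie 2 and GATK, accepting genotypes backed by around eight reads.

The reasoning has had little testing on current software, so run cstacks alongside and check that its shared tags are nearly all included.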